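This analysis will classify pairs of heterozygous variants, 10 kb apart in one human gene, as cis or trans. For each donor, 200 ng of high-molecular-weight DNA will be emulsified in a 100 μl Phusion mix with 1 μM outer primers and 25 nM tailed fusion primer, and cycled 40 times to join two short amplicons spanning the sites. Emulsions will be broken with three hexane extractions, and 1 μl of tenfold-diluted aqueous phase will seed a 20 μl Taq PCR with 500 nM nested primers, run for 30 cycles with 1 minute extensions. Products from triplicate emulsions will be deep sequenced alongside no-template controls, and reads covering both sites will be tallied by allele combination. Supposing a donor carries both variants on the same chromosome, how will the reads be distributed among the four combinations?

The 200 ng input contains roughly 60,000 copies of the locus, spread among what should be many millions of droplets or more. An occupied droplet will therefore nearly always contain just one homologue. Provided the DNA is well over 10 kb long, many fragments will span both sites, and their fusion products will preserve the original pairing. The two homologues should contribute about equally.

The step that needs thought is the nested PCR, where products from both chromosomes share a tube. Leftover unfused amplicons or incompletely extended strands can prime on the other haplotype and create chimeras. To erase phase, however, these would have to account for nearly all the product, since completely random joining gives 25% in each class. Here the input is diluted, already fused molecules amplify from the first cycle, and one minute is ample to copy a short product. Some exchange is likely in the late cycles, but it should leave the true pairs clearly ahead.

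We will call phase from the dominant complementary pair, requiring agreement among the three emulsions and clean no-template controls. For a cis donor, most reads will be variant–variant or reference–reference, in similar numbers approaching half each. The two mixed combinations will form a minority, as a rough estimate a few percent up to about ten percent each.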